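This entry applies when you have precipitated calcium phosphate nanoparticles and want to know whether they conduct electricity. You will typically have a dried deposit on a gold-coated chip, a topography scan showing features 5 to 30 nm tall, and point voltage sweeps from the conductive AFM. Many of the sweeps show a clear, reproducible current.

The recorded current comes from conduction through the particle, tip–substrate leakage, or both. Leakage can extend to approximately 20 nm, so exceeding tunnelling range proves little. Other labs' findings conflict, and some limits are far lower, so verify yours.

1. Mount vaterite and gold references covering your sample's heights. Match the substrate, tip type and settings so that the results are comparable.
2. Vacuum-dry overnight and measure dry. This reduces adsorbed water but does not exclude leakage.
3. Collect about 100 bare-substrate sweeps to find the conductance ceiling.
4. Log h = z(tip in contact) − z(substrate) for each sweep, because diameter can overstate the gap.
5. Plot near-zero dI/dV against h. **Interpret only points above the height where vaterite reaches the noise and gold stays high**, because below it insulators also appear to conduct.
6. If no points qualify, report the current as indistinguishable from leakage and test thicker, continuous material. Avoid loose piles, whose poor contacts suppress current. A positive result supports single-particle conduction without proving it.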